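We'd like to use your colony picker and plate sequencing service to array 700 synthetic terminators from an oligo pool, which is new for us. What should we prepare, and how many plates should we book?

Provisionally book six 384-well plates (about 2,300 colonies). With 70% correct clones, that could give 550 to 600 terminators, but cloning can skew even a balanced pool, so allow for only half the designs until you've measured yours. Sequence one plate first, and reorder the stragglers individually or as a smaller pool, since extra picking barely recovers depleted designs.

To prepare:

- Amplify the pool for about 10 to 14 cycles with a high-fidelity polymerase, and clone into a low-background vector.
- Aim for at least 20,000 independent transformants, and include a vector-only control.
- Plate several dilutions straight after recovery to get fresh, well-separated colonies, confirming our tray format beforehand.
- Scrape spare plates carrying 10,000 or more colonies and sequence their plasmids with minimal PCR. Use those frequencies to finalise the booking.
- Send the vector map, antibiotic, flanking primer sites and a list of all 700 named sequences.

Strong hairpins are harder to synthesise and amplify, so your best terminators may be underrepresented. Save some pool for recovering them.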